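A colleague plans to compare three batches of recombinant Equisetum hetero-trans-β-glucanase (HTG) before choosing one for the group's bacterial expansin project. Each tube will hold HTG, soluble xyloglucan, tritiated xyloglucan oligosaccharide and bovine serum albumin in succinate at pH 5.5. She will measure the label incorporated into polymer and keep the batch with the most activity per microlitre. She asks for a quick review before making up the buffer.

The buffer deserves a moment's thought, because pH 5.5 can mislead in a closely related experiment. When HTG grafts insoluble cellulose onto labelled oligosaccharides, bacterial expansin stimulates it most strongly at pH 4.5 and only slightly, if at all, at 5.5. Someone checking expansin that way at 5.5 could throw out a good preparation.

Her donor, however, is soluble xyloglucan, and her tubes contain no cellulose. There is no cellulose grafting whose stimulation could be hidden. What she wants is the activity of HTG itself, and pH 5.5 is that enzyme's optimum. Lowering the pH would take her away from it for no benefit.

She should run each batch in triplicate, with the same albumin concentration throughout and with inactive-HTG blanks. The incubation should stay within the linear range, so that a stronger batch gives proportionally more product. She can then subtract the blanks and divide the net counts by the volume of enzyme added.

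The plan is approved at pH 5.5, and she should keep the batch with the highest value.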